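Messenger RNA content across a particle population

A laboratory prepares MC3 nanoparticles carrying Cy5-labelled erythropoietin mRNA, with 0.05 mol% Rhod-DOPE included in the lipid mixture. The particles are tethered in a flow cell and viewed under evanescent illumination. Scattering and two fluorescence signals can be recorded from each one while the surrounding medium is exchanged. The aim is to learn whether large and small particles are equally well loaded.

Such signals originate in assembly, when lipids in ethanol meet RNA in acidic buffer. MC3 becomes cationic and captures the RNA, and probably the anionic Rhod-DOPE with it. Rhodamine should therefore be expected to scale with volume, making cargo/rhodamine nearly independent of size. An analyst who assumes a surface label expects that ratio to double with radius and wrongly judges large particles underloaded.

The scaling is established in six steps.

1. Obtain radii without fluorescence. Record scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Discard poor fits and sizes at which scattering no longer increases with radius.
2. Correct both scattering and fluorescence for field decay, which dims large particles. Divide fluorescence by the particle average of exp(−z/d), where z is height and d is the intensity decay length.
3. Treat particles lacking cargo as a separate group. They may be about a tenth of the total.
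4. Fit log intensity against log radius, giving slope a for cargo and b for dye. Values near 2 indicate area and values near 3 indicate volume. An RNA-free shell of thickness t can raise a to 3r/(r−t).
5. Compute the change in cargo/dye between two radii as (r₂/r₁)^(a−b). When both slopes are near 3, a constant ratio signifies equal loading per volume.
6. Cross-check by plotting log dye against log cargo, which is largely free of sizing error. Uniform loading yields a slope of 1 for a volume label and 2/3 for a surface label. Confirm that a labelled PEG-lipid, the appropriate reporter of area, gives b near 2.

A slight fall in intensity/r³ with radius deserves little trust, because radius errors alone create one. The evidence is confined to MC3 particles with median radii around 70–80 nm, and neither the interior location nor the charge mechanism has been shown directly. Volume scaling should not be presumed for other dyes, labels added after formulation, or hollow liposomes.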